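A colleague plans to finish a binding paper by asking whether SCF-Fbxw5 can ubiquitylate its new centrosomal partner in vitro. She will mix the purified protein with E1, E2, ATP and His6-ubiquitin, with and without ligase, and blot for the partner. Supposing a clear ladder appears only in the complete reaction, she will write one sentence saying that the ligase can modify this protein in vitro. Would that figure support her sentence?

Yes, it would. The reagent worth a moment's thought is His6-ubiquitin, which can mislead when substrates are ranked or a faint signal is used to reject one. With this ligase, MCAK is modified weakly when the ubiquitin carries that tag and much faster when it is untagged.

Her sentence, though, claims only that modification can occur, and it would rest on a clear ladder that requires the ligase. Products formed slowly are still real products. Even MCAK gives a valid positive with His6-ubiquitin, and a stronger ladder with another ubiquitin would leave her conclusion exactly as it is.

She should prepare one master mix, divide it, and add ligase to one half and the same volume of buffer to the other. After incubating both for the same time, she should run them in neighboring lanes and show the substrate blot at a single exposure. With the result she describes, no repeat with untagged ubiquitin is needed. She should go ahead with her stock and her sentence.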